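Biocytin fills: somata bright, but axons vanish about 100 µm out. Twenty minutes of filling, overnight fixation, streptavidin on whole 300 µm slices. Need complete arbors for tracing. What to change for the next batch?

My best bet is incomplete filling, followed by poor streptavidin penetration and axons cut during slicing. Check the endings in your existing slices at high magnification first. Gradual fading at any depth suggests filling, signal lost toward the middle of the slice suggests penetration, and an abrupt end or bulb at the surface means a cut axon.

- For filling, use 0.3 to 0.5% biocytin, fully dissolved, and hold for 30 to 45 minutes with low access resistance. Withdraw slowly until the membrane reseals into an outside-out patch, then leave the slice in oxygenated ACSF for another 30 to 60 minutes so the label reaches distal branches. Strong beading suggests an unhealthy cell, so shorten the recording if you see that.
- For penetration, keep overnight fixation in 4% paraformaldehyde at 4 °C, wash well, and incubate free-floating in streptavidin at about 1:500 with 0.5% Triton X-100 for 48 to 72 hours at 4 °C on a shaker.
- For cut axons, patch cells at least 50 to 80 µm deep, choose the slicing plane that follows the axon, and consider 350 to 400 µm slices. Long-range projections will still be lost, and need in vivo labeling.

I'd make all three changes in the next batch. Meanwhile, unmount a couple of old slices and restain them with the longer protocol. If more axon appears, you have identified a staining problem and may rescue those cells.

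Imaging can also hide a good fill. Thin axons are far dimmer than somata, so let the soma saturate and take confocal stacks with a high-NA objective. Mount with a spacer and the cell side toward the coverslip, and clear the slice if signal drops with depth.

If fine branches remain too faint, switch to ABC with nickel-enhanced DAB, resectioning at 60 to 80 µm if necessary. It takes longer, but it is sensitive and won't bleach during tracing.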